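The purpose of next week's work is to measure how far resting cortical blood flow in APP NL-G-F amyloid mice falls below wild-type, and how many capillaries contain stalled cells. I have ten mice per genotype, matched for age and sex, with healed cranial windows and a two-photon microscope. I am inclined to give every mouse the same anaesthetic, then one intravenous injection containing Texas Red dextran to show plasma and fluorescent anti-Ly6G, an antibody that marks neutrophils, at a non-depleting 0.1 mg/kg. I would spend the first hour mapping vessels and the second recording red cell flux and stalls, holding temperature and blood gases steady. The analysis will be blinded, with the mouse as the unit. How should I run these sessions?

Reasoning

Anaesthesia changes cortical blood flow, and the two genotypes might respond somewhat differently, but a common agent with steady temperature and blood gases gives us a fair comparison under that condition. Healed windows limit the inflammation of fresh surgery. Dextran at tracer doses stays in the plasma and shows cells as dark shadows, so it supplies both flux and stall counts with little disturbance.

The antibody needs more thought. Labelling with anti-Ly6G is normally used to follow neutrophils, on the assumption that binding leaves their behaviour alone. Here, neutrophils sticking in capillaries may be a cause of the very deficit we want to measure. At higher doses, anti-Ly6G can release stalls and raise flow in amyloid mice within minutes, before the cells are depleted, so a non-depleting dose is not necessarily an inert one.

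Could 0.1 mg/kg be too little to matter? A 30 gram mouse receives 3 micrograms, which at 150 kilodaltons is 20 picomoles, or about ten trillion molecules. In roughly two millilitres of blood that is 10 nanomolar, with millions of antibody molecules for each of a few million circulating neutrophils. We could therefore occupy much of their Ly6G, and the hour of mapping gives any effect time to develop before we record.

Giving both groups the same injection would not cancel this. Wild-type mice should have few stalls to release, whereas the amyloid mice may have more, so the antibody would preferentially improve their flow and shrink the difference, although evidence for this effect at a labelling dose is mixed across labs. Blinding and ten mice per group cannot remove that bias, and we might wrongly conclude that this strain has little deficit.

We should inject dextran alone, then complete the mapping and all flux and stall recordings. Interference at this low dose is plausible rather than certain, but neither main measurement needs the antibody. If we want to identify neutrophils, we can add it at the end of the final session and image promptly, keeping those observations separate from the resting measurements.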